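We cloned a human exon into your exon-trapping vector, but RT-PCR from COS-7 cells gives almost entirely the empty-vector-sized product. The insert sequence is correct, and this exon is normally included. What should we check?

My first suspicion is that the exon has lost intronic context it needs. I'd check these in order:

- Confirm that the insert is in the sense orientation and includes the branch point, polypyrimidine tract and donor. If the flanks are short, reclone with 200 to 500 bp on each side.
- Rule out contaminating empty vector by digesting the transfected prep, and repurify from a single colony if necessary.
- Try 25 to 28 cycles with a longer extension, since PCR favours the shorter product.
- Test HEK293 or a tissue-relevant line, because COS-7 may lack a necessary factor.

Run a known included exon alongside, and sequence the small band to confirm clean skipping. If the control works but yours still skips, build a minigene with its native neighbouring exons.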